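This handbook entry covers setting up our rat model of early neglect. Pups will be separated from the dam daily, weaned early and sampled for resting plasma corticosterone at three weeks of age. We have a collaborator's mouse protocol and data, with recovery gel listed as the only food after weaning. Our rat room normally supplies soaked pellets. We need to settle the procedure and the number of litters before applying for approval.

Copying the mouse effect size could commit us to detecting a rise that our feeding never produces. In mice, moistened complete chow tends to leave weight and corticosterone near control values, whereas low-protein, vitamin-free gel alone lowers weight and raises corticosterone. That evidence is narrow and does not cover rats, so we must check it here.

1. Obtain the gel's composition sheet, amount, feeding window and any chow access. Some gels are complete foods, and formulations change, so a product name is insufficient.

2. Choose the diet to fit the question. For separation with adequate nutrition, use soaked complete pellets and consider behavior or stress reactivity, since resting corticosterone may not move. If using incomplete gel, call the model combined separation and nutritional stress, because malnutrition may drive part of the response.

3. Agree on a rat weaning age and humane endpoints with the veterinarian, including failure to grow. Never replace pellets with recovery gel to improve growth. Record rescue chow, because it changes the treatment.

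4. Pilot normally reared controls against separated pups on each candidate diet, with several litters each. Discounting the collaborator's effect cannot replace this step, because a change of food may remove the effect entirely.

5. Calculate litters per group as 16 × (SD/difference)², using the pilot difference on the chosen diet and the standard deviation of litter means, since littermates are not independent. This gives about 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.

6. Add unseparated pups weaned early onto the same food if the claim concerns daily separation. Otherwise separation, weaning and diet all change together.

7. Plot corticosterone against weight within each diet and sex. Elevation only in underweight pups suggests, but does not prove, a nutritional contribution. Normal values on pellets do not show that the procedure failed.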